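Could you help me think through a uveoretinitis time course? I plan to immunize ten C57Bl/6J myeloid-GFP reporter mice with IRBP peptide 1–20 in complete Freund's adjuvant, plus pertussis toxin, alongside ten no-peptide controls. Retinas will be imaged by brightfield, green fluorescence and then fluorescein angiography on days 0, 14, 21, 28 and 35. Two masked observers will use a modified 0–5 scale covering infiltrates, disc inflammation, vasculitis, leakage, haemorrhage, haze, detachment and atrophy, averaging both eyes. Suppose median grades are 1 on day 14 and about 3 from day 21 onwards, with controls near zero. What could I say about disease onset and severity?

Fundus grading of uveoretinitis was developed largely in susceptible rodents, including pigmented B10 mouse strains. It relies on clear ocular media, lesions that stand out against the fundus, and a retina that is otherwise normal. C57Bl/6J mice are pigmented, lack the rd1 degeneration allele and develop the relevant lesions, although usually more mildly, so the method should transfer well.

A reporter line could still carry rd8 from a 6N background, producing pale spots that resemble infiltrates. Those would have to be common and conspicuous to shift a median to 3, and they would also appear in your controls, so scores near zero effectively dismiss this. GFP could similarly be confused with fluorescein leakage, but it is cellular and recorded before dye injection, and a week is ample for the dye to clear.

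The scale also combines active inflammation with lasting damage. Atrophy is unlikely to explain much of the early rise, but by day 35 it could hold the grade up while infiltrates and leakage subside. Your component scores will show whether that happens.

You could say that immunization produced peptide-dependent uveoretinitis, assuming controls received adjuvant and pertussis toxin. Disease was detectable but mild by day 14, reached moderate severity on your scale by day 21, and remained at that grade through day 35. Onset in the typical mouse occurred at or before day 14, since you have no earlier post-immunization images. Describe the plateau as sustained clinical disease, and use the individual components to say how much remained active inflammation.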